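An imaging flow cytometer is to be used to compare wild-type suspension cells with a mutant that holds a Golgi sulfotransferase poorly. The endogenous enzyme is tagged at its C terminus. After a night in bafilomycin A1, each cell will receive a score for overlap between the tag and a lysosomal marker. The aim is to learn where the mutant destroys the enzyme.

Begin with what produces the signal. In a simple model, enzyme enters lysosomes at rate J and is digested with rate constant k. The lysosomal amount L follows dL/dt = J − kL, so at steady state L = J/k.

The question concerns J, but the instrument sees L. When k is large, L can be undetectable despite substantial delivery. We therefore want to lower k while disturbing traffic as little as possible.

Bafilomycin cannot be assumed to do that. After prolonged treatment, a poorly retained protein can stain in the Golgi rather than in lysosomes. This is a qualitative observation of GNPTαβ in one LYSET-deficient line, and its reach is untested. Scoring more cells would not remove such a bias. Nor is a brief dose necessarily safe, since an hour partly displaces TGN46 from the HeLa Golgi. Four steps follow.

1. Digestion can leave pieces, so blot untreated cells for the tag at long exposure. Small bands that stand out against wild type are probably such pieces, although their place of origin remains unknown.

2. To establish place, isolate lysosomes from both untreated genotypes. Load dextran-coated magnetite for 24 hours, chase for another 24, and separate magnetically. Probe for any precursor, the mature enzyme and fragments.

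3. To lower k directly, treat parallel cultures with E64d, leupeptin and pepstatin A for 24 hours before isolation and before staining. Because this suppresses digestion, reserve the fragment search for untreated samples.

4. To test the drug's effect on location, run untreated, protease-inhibited and bafilomycin-treated mutants with both Golgi and lysosomal markers. Add wild type, plus a sulfotransferase knockout to expose background near the Golgi.

Accept lysosomal signal under both treatments as support for delivery. Where protease inhibition gives lysosomal signal and bafilomycin gives Golgi signal, follow the former. Where neither gives lysosomal signal, infer delivery from excess enzyme or fragments on either arm's mutant lysosome blot. Without that excess, leave the question open.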